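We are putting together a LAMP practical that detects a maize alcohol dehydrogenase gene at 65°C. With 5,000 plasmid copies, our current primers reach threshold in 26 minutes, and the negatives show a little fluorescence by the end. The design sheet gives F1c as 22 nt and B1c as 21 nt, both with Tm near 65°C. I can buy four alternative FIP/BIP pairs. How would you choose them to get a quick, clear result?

Spend all four on much shorter stems, because close copies of your present design could miss a faster, cleaner reaction. Delete 5′ bases from F1c and B1c in tandem until each segment's own Tm is near 57, 52, 47 or 40°C, one level per pair. That usually leaves 17 down to 12 nt. Reuse everything else. No single length suits every assay, so run each pair for an hour and a half with replicated plasmid and water tubes. Find the pairs whose worst water tube is quietest, and adopt the quickest after checking more negatives.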